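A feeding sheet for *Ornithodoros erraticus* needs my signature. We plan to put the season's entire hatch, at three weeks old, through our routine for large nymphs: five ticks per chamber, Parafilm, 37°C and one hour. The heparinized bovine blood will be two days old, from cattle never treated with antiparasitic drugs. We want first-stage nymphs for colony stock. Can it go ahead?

Drug residues in the blood would be most people's first thought, but the untreated donors rule those out.

I'm more struck that the routine was written for much bigger animals. Any method that makes an animal penetrate something to eat may have a lower size limit, and success with large individuals won't reveal it. If these larvae fall below the limit for our film, they'll stay unfed, and I could blame a weak hatch while the season's stock fails to advance.

Larvae of *O. tholozani* don't readily take membrane meals, probably because of their small size, whereas they survive and fill with blood when immersed overnight. For *O. erraticus* I have only a suspicion, and I shouldn't stake the whole hatch on either method.

I'll sign for a pilot. A few groups will follow the sheet. A few others, within 14–32 days of hatching, will go five to a tube into 100 µL of heparinized bovine blood, overnight at 35°C. I'll give those three washes in phosphate-buffered saline, dry them and house them singly, then count feeding, deaths and moults in both sets. If the membrane works well, the sheet stands. If only immersion gives a useful number of nymphs, I'll rewrite the larval step.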